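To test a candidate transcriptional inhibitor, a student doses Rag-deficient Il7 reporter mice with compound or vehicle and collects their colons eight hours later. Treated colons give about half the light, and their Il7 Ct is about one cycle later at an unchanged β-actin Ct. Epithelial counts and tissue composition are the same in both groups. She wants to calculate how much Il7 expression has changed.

Begin with how each signal arises. Light is proportional to producer number times activity per producer. Normalized mRNA is proportional to producer fraction times transcripts per producer, divided by mean reference transcripts per cell.

These can diverge when a treatment remodels tissue. Over weeks, T cells restored to lymphopenic mice consume IL-7 and reduce epithelial mass, dimming the intestine. Normalization largely cancels that loss, and apparent relief of IL-7 receptor-dependent repression can raise colonic Il7/β-actin. Reports of that pattern are mixed, so anyone doing such transfers should check it against cell counts.

Here, the counts and composition are unchanged. Producer number and fraction both have a fold change of one, and the reference is stable. Both expressions therefore reduce to expression per producer, and the ordinary calculation applies.

With amplification efficiency near 100%, relative mRNA is 2^(−ΔΔCt). A ΔΔCt of one gives 0.5, matching the light. She should report that Il7 expression roughly halved, with a confidence interval calculated from the individual mice's ΔCt values.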